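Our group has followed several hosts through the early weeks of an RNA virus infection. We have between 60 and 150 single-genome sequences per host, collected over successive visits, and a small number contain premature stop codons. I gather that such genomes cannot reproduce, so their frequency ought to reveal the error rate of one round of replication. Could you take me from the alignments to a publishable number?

The key is to count how many times stops arose. Defective genomes sometimes do reproduce, probably by borrowing proteins from intact genomes in the same cell, and counting their descendants inflates the rate.

1. Look for host editing before anything else. Its signature is excess G-to-A change at tryptophan codons in APOBEC3-preferred contexts. If you find it, estimate a separate rate for those target sites. They can mutate repeatedly even in small samples, so merge their repeats only with evidence of common ancestry. Continue with the other sites.

2. Compare every genome with its founder lineage's consensus. For each stop caused by one base change, note the host, lineage, visit, position and substitution.

3. Combine all visits from a host and group stops with the same position and substitution. Working visit by visit would miss those that persist.

4. Count each group once to obtain N. Matches in different hosts, or with clear origins in different founder lineages, remain separate events.

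5. Obtain T by summing the possible stop-creating substitutions over all scored genomes. Retain identical genomes, because each could have revealed a new mutation.

6. Calculate μ = 3N/T per nucleotide per cycle, which assumes equally likely substitutions. Add an exact Poisson interval, and expect about twofold uncertainty with ten events.

7. Verify that chance matches are rare. With n genomes in a host and R possible stop-creating changes per genome, expect R × n(n−1)/2 × (μ/3)² matching pairs. At your depth and ordinary error rates, this is far below one. The check fails at hotspots, and deep sequencing would produce real recurrences.

8. Publish the repeats and the uncollapsed estimate too. Persistence and shared linked mutations outside hotspots support descent, while one stop in many hosts suggests a hotspot or artifact.

Without hotspots, your result probably still errs high, because singletons may be inherited and reverse transcription adds errors. If possible, compare it with a rate from modelling early diversification.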